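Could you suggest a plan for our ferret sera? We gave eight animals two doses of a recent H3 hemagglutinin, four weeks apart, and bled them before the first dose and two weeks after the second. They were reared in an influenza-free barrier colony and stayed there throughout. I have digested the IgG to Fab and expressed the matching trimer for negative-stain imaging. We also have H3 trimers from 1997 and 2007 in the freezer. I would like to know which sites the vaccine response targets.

Use the matching trimer and leave the other two frozen.

Older strains matter when subjects have met related antigens before. A vaccine can then recall antibodies that prefer the priming strain, and their Fabs may fall off the vaccine antigen during purification. For such subjects you would map both bleeds on each strain separately. Your ferrets grew up free of influenza and received the same protein twice, so they have no memory of an earlier strain to recall.

1. For each bleed, incubate about 500 µg of Fab/Fc digest with 10 µg of vaccine trimer for 16–20 hours at room temperature.
2. Purify by size exclusion and stain promptly at about 20 µg/mL, with the same delay for every sample.
3. Collect 100,000–400,000 particles per complex. Estimate occupancy from side views and resolve neighboring sites by three-dimensional classification.
4. List the sites that appear after immunization in each animal.

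Particle counts depend on affinity as well as abundance, so do not present them as titers. Describe any site without Fab density as undetected.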